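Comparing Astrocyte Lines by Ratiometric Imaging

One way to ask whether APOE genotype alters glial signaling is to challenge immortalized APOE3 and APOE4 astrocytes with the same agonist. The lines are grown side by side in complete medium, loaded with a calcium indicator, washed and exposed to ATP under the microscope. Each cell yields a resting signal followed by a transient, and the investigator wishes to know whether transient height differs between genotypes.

Keep 10% fetal bovine serum in every solution from the end of dye loading to the end of recording. This includes the washes, the 20-30 minute de-esterification, the perfusate at 37°C and the 100 µM ATP.

The customary wash into plain saline acts unequally on the two genotypes. Within two to five minutes, APOE3 cells increase both calcium entry and release from the endoplasmic reticulum, whereas APOE4 cells hardly change. APOE3 peaks, ordinarily less than half as tall, catch up, and a real difference disappears in the time it takes to mount and focus a coverslip.

Study lipid withdrawal as a condition of its own. Give parallel coverslips five minutes in saline or in medium with lipoprotein-deficient serum, and return some to complete serum for five minutes. Measure peak minus baseline over at least three passages, then test for an interaction between genotype and medium.

Support for this behavior is limited to one pair of immortalized lines. Confirm it in yours by looking for a reversible rise confined to APOE3, using two serum lots.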